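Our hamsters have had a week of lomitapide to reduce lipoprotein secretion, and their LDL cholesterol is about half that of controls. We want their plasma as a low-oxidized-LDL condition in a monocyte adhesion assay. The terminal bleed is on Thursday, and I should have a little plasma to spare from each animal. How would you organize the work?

Your LDL fell inside living animals, which go on oxidizing whatever remains. Half as many particles, each twice as oxidized, would give your monocytes the same exposure. That offset has limited support from mice given another secretion blocker, so hamsters need their own check.

On Thursday, protect an aliquot from each animal with EDTA and antioxidants. Run an E06 oxidized-phospholipid immunoassay on matched plasma volumes. Call the plasma depleted only if signal per mL drops beyond assay and control scatter. Otherwise, add an intervention against oxidation and retest before starting adhesion assays.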